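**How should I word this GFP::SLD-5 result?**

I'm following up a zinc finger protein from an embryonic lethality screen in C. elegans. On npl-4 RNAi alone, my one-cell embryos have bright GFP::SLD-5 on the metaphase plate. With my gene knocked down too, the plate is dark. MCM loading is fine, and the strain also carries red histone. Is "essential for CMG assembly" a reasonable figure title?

**Best answer:** Not yet, because depleting a helicase activator such as SLD-2 also darkens the plate. Drop the npl-4 RNAi and film the female pronucleus from the end of meiosis II, well before migration. Either defect keeps its chromosomes condensed longer than in untreated embryos. During that delay, compare SLD-5 on the chromosomes with the nucleoplasm. No enrichment, with normal nuclear SLD-5 and licensing, supports your title. Persistent enrichment points to failed activation, so confirm that CDC-45 is bound too. Set cutoffs using cdc-45 RNAi (no assembly) and mcm-10 deletion (late activation).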